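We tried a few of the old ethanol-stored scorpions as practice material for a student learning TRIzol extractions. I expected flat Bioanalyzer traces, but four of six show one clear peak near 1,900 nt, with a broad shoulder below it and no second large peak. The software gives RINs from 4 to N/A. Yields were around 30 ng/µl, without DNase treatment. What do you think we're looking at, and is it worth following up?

Probably partly intact RNA, and yes, it's worth following up. Arachnids can retain usable RNA for years in 95% ethanol at room temperature, probably because dehydration slows breakdown. In most arthropods, 28S rRNA splits on heating into two pieces that run with 18S, giving one peak and a misleading RIN. The shoulder suggests some degradation, but assembly needs only overlapping fragments.

1. Treat an aliquot with DNase and requantify by Qubit, since DNA may inflate the yield.
2. Rerun it with and without heat denaturation. A 28S peak appearing in the unheated aliquot supports the hidden break.
3. Try RT-PCR across an intron in a scorpion housekeeping gene, with a no-RT control, to confirm amplifiable host mRNA.

If those work, sequence one or two pilot libraries from amplified cDNA, using rRNA depletion if degradation is substantial, and check BUSCO completeness. Good extracts could yield thousands of genes for phylogenomics. Keep the RNA at −80 °C and record each specimen's age and storage conditions, because success is less certain after decades or in 70% ethanol.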